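In mice, deleting a floxed gene with the astrocyte driver Aldh1l1-CreERT2 can lower its protein in tongue nerves. If nerve glia make your protein, expect a detectable drop in staining, but do not count on any particular size or on complete loss. Assuming that peripheral nerves are spared can invalidate your internal control and lead you to credit a phenotype to the wrong cells.

The likely reason is recombination in Schwann cells, since Aldh1l1 colocalizes with the Schwann cell marker S100 in mouse tongue tumor tissue and human head and neck cancers. The drop could also be secondary to deletion in other glia if that leaves tumors smaller or nerves sparser, either of which could lower staining. Whichever is right, your best bet is to treat the nerves as affected.

The decrease is known for Cav2 in tongue, using Cyagen line C001288 on a C57BL/6 background. Check before relying on it for other proteins, organs, driver lines, tamoxifen schedules or tumor-free tongue, and do not assume that those are spared. The driver remains suitable for deleting genes in astrocytes.

If your conclusion depends on whether Schwann cells are targeted, stain tumor-free target tissue from induced Cre-positive and Cre-negative littermates for your protein, a Schwann cell marker and an axonal marker. Loss confined to Schwann cells means you should treat them as targeted; if staining is unchanged or axonal signal also falls, confirm induction in brain and run deleted-allele PCR on nerve or score a Cre reporter in SOX10-positive cells.

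Set up the experiment as follows.

1. Give Cre-positive mice and Cre-negative floxed littermates the same tamoxifen treatment.

2. Determine which cells make your protein, because glial deletion does not directly remove axonal or vascular signal. For rough planning, estimate the remaining fraction as 1 − f × r × (1 − 2^(−t/h)). Here f is the Schwann cell share of the signal, r is the fraction of those cells losing both alleles, t is the time since deletion, and h is the protein's half-life. This assumes constant axonal signal, which tumors or nerve loss can change.

3. Outline nerves with an independent marker so that bundles lacking your protein still count. Compare background-subtracted intensity within the glial area, using one average per mouse.

4. Consider astrocytes, ganglionic glia, Schwann cells and other Aldh1l1-expressing tissues, such as liver, as sources of any phenotype. To assign it to one population, first try a more selective second driver or a local manipulation.

By default, treat tongue nerves in induced mice as affected, use tamoxifen-treated Cre-negative littermates as your control, and attribute phenotypes to deletion in Aldh1l1-expressing cells as a group.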